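Fluorescence lifetime fitting is meant to measure how quickly a tissue's glow fades. In dim retinal images, fitting whole cells gives longer lifetimes than fitting small groups of pixels, possibly because sparse counts lack late photons. Either analysis can pass routine quality checks.

PCR sizing is meant to reveal the lengths of expanded DNA repeats in tissue. One reaction gives convincing peaks, but another puts them elsewhere, perhaps because only a few long templates get copied.

In both, a result looks settled until the step that produced it is changed or redone.

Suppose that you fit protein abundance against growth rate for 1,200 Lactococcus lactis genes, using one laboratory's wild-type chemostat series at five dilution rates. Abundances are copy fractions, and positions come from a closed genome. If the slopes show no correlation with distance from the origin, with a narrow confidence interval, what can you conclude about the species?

| Case | Held fixed | False reassurance |
|---|---|---|
| Retina | Pooling method | Good fit |
| Repeats | Reaction | Distinct peaks |
| Proteome | Study | Narrow interval |

You can conclude only that this series shows no trend. E. coli slopes often disagree in sign across studies, probably reflecting each study's errors and environments, and a real trend can disappear in any one. Suspect a similar false negative here, and test for it with independent data. As with PCR, you need fresh runs, since keeping to one method, as retinal imagers can, won't suffice.

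- Collect all wild-type, steady-state datasets spanning at least twofold in growth rate.
- Fit ln(fraction) within each, and compare signs.
- Combine slopes k, with standard errors SE, as Σ(k/SE²)/Σ(1/SE²).
- Repeat on about 100 random subsets of conditions at several sizes. A correlation that keeps growing is probably still underestimated.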